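A microbiologist would expect a biotin-synthesis enzyme stripped of its catalytic serine to be useless to a bacterium. When overproduced, however, such a mutant can support growth, because its feeble activity supplies the few hundred biotin molecules that a cell requires.

A cell biologist might equally expect no response from the damage regulator p53 in mouse fibroblasts containing its inhibitor, large T. Prolonged, severe DNA damage can nevertheless induce p53's targets, probably because inhibition is partial. Both have mistaken less for none.

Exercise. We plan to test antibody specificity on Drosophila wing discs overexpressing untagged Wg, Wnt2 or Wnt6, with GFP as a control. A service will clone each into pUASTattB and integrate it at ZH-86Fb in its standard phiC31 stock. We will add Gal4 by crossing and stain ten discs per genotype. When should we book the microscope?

Solution. Counting generations from injection day presumes that the transgenes stay silent until crossed. Yet the undriven hsp70 promoter, like inhibited p53, is still present and able to act, and Wnts, like biotin, are effective in traces. Here the remainder may kill instead of rescue, leaving nothing to image on the booked date.

These three Wnts, along with Wnt4 and Wnt10, can cause larval or pupal death in pUASTattB, probably through leaky transcription. Allowing time for repeats is poor insurance, because more embryos, lower DNA concentrations and cooler rearing may still give no lines. Have all four constructs made in one backbone with flanking gypsy insulators. Since outcomes for Wg vary between labs, check survival against GFP in an initial 200 to 300 embryos each, and book once founders appear.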